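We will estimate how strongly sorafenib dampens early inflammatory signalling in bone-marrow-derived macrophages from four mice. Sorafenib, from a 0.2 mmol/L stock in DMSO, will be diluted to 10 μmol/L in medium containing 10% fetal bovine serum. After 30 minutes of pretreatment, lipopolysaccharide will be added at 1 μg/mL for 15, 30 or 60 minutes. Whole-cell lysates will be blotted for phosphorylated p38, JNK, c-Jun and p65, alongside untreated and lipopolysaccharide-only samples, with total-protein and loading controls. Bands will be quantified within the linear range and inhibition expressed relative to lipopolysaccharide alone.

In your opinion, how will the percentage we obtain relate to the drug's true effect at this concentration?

The dilution determines what else the cells receive. Going from 0.2 mmol/L to 10 μmol/L is only twentyfold, so treated wells will contain 5% DMSO, about 0.7 mol/L and fifty times the customary 0.1%. The lipopolysaccharide-only wells contain none.

DMSO at that level alters membranes, scavenges radicals and imposes a transient osmotic shock. Around 1–2% can already dampen macrophage inflammatory responses, including NF-κB and MAP kinase signalling, so 5% for 45–90 minutes could rival the drug's effect. Solvent stress can also activate p38 and JNK, pushing those bands, and c-Jun downstream, the other way. Total-protein and loading controls correct for lost material, but cannot separate solvent-driven phosphorylation changes from drug-driven ones.

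Serum also does more than feed the cells. Sorafenib binds albumin extensively, leaving a free concentration far below 10 μmol/L. This limits comparison with serum-free work, but is no error if the result is reported for the nominal dose in 10% serum. The same binding helps keep the drug dissolved and limits losses to plastic. The lipopolysaccharide, lysis and blotting steps are shared by both stimulated groups and should add little differential bias.

The percentage will therefore measure sorafenib plus 5% DMSO, and will most likely overstate the drug's own inhibition, particularly for p65. For p38, JNK and c-Jun, stress activation could offset or reverse that bias at some time points, so no single correction can recover the true value. The remedy is a 10 mmol/L stock diluted a thousandfold, with 0.1% DMSO in every group and inhibition calculated against lipopolysaccharide plus vehicle. Adding a 5% vehicle control would reveal the solvent's contribution, but would still measure the drug in heavily perturbed cells.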